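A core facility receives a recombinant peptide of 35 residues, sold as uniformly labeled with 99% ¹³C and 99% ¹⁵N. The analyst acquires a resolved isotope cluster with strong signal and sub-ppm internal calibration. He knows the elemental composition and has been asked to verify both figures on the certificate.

**Why not simply change the abundances in MATLAB's isotopicdist, as usual?**
At such high enrichment, its peptide masses can err by over 5 ppm, enough to confuse carbon with nitrogen.

**How can he confirm this sparsely documented problem?**
He should simulate complete labeling. The correct mass exceeds the unlabeled monoisotopic value by 1.0033548 Da for every carbon plus 0.9970349 Da for every nitrogen.

**How does he obtain both figures?**
He computes centroids with emass across a grid of enrichment pairs, requires 1 ppm matches, and selects the best intensity fit.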